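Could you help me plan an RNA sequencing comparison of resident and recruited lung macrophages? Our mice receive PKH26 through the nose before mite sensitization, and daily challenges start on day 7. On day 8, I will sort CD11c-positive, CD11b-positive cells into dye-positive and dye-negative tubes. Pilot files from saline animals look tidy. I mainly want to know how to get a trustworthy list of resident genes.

Before sorting, find out whether dendritic cells carry dye in allergen-exposed mice on day 8. They can turn positive temporarily during challenges, and they share CD11c, CD11b and MHCII with interstitial macrophages. Their transcripts could therefore become your resident signature. Neither saline files nor negative monocytes and granulocytes exclude this.

Pilot three or four labeled, challenged mice alongside labeled saline mice, setting thresholds with a challenged animal given no dye. Repeat on day 11 if you can, because the timing of peak uptake is unknown. Define dendritic cells using CD64 and MerTK first, then record their labeled count and the labeled fraction of their gate. If they carry dye, tighten the sort to exclude them from both tubes.

Next, measure starting labeling separately in alveolar and interstitial macrophages. Dye in the interstitial gate does not mean that dosing failed. Roughly a fifth of residents may start unlabeled, so your negative tube will contain residents too.

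Then sequence paired fractions from each mouse, include mouse in the statistical model, and seek independent evidence before calling the signature resident.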